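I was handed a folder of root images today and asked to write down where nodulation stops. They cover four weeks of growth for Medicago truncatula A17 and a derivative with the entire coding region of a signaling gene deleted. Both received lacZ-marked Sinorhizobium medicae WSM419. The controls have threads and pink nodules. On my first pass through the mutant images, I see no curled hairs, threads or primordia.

Images like these arise from an exchange in which bacteria signal, the plant responds, and development proceeds as far as the pair can take it. When a plant retains some gene function, the quality of its partner can affect how quickly it gets through the early steps. If I had a leaky allele with 1021, I would want a highly compatible strain alongside it before naming a stage.

Here the coding region is gone, so there is no residual activity for a better partner to draw on. WSM419 is also already an excellent match for A17. Poor compatibility is not a plausible reason for these bare roots, and I can score the folder as usual.

I will check curling, threads and primordia at every date against the matched controls, using the last images to distinguish delay from absence. If my first impression holds, I will write that the deletion line is blocked before root hair curling with WSM419. I cannot assess later roles of the gene in roots that never reach those stages.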